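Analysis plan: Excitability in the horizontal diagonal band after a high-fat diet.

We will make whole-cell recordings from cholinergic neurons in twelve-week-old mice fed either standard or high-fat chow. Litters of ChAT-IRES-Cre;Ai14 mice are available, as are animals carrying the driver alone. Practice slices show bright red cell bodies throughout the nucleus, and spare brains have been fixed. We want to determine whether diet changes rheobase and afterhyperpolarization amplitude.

Before comparing diets, we will immunostain for ChAT in our recording region at our recording age. For each histology mouse, we will calculate:

Specificity = cells positive for both ChAT and reporter / all reporter-positive cells.

Our target is at least 95% under both diets. Brightness alone cannot establish identity, because a cross permanently labels cells that expressed Cre at any age. Experience with these crosses also varies among laboratories.

If the cross passes, we will use it. ChAT crosses usually approach 100% specificity in the basal forebrain, while adult virus gives about 90% or higher, so surgery would be unlikely to improve the sample. We will inspect every mouse and exclude those with obvious off-target expression before examining their recordings.

If the cross fails, we will proceed as follows:

1. We will obtain serotype 10 hSyn-DIO-mCherry AAV at a few times 10^12 genome copies per ml and test our atlas coordinates in a pilot.
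2. Driver-only mice will receive about 30 nl unilaterally at eight weeks, alongside Cre-negative littermates and animals reserved for histology. Partial coverage is acceptable because we need few cells.
3. After four weeks, we will apply the same staining criterion. Label in Cre-negative animals will prompt a lower titer or a new batch.

With either route, we will prepare 250 µm coronal slices in cold NMDG solution and patch fluorescent neurons clear of any injection track. Biocytin fills will let us confirm ChAT in recorded cells. Both outcomes will be compared between diets with cells nested within mice.

Any chemogenetic extension will use virally labeled controls to sample the same population. Any GABAergic extension will use adult virus in Vgat-IRES-Cre mice, verified by Vgat in situ hybridization, because crossing that driver can also label most local cholinergic neurons.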